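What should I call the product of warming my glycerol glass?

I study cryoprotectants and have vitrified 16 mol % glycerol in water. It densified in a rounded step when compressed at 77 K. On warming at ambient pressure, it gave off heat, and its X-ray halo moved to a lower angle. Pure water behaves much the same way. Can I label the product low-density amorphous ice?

Your glycerol content is high enough that mere relaxation could produce all three observations. Pressure-anneal a sample, scan it just past the exotherm without crystallizing it, anneal, cool and rescan. Two distinct glass transitions support polyamorphism. One large transition shared by both scans and a concentrated reference indicates relaxation, in which case drop that label. A large rescan transition alone settles nothing, so see whether the dense glass has lost its separate, lower one. Laboratories report mixed results, so check your verdict by diffraction during warming, where smooth drift favors relaxation.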